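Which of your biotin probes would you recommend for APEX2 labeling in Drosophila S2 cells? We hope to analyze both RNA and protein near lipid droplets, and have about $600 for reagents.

I'd buy two probes, biotin-aniline for RNA and biotin-phenol (also sold as biotin tyramide) for protein, and use them on parallel cultures. Biotin-aniline labels RNA much more efficiently, while biotin-phenol is the established protein probe and works in fly cells. I don't sell reagents, so check current prices with suppliers such as Iris Biotech, APExBIO or MedChemExpress.

As a rough budget, I'd allow:

- About $250 for small packs of both probes. At 0.5 mM, 10 mg makes roughly 50 mL of labeling medium.
- About $250 for a small vial of magnetic streptavidin beads. Protein pulldowns will use most of it.
- About $100 for peroxide, sodium ascorbate, Trolox and sodium azide.

That should cover a pilot, assuming you already have extraction, blotting and qPCR reagents. Libraries and mass spectrometry will need separate funding. If you can only afford one probe, take biotin-phenol, which labels both, and compensate for its lower RNA yield with more cells, since raising its concentration can increase off-target RNA labeling.

Start with 0.5 mM probe for 30 minutes at 25 °C, followed by 1 mM peroxide for one minute. Quench with final concentrations of 10 mM ascorbate, 5 mM Trolox and 10 mM azide. S2 cells attach loosely, so label in a small suspension volume, which also saves probe, and add freshly made quencher directly before spinning.

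Include a no-peroxide control and a cytosolic APEX2 line, because the droplet surface faces the cytosol and you'll label plenty of bystanders. If droplets are sparse, load the cells overnight with 0.5 to 1 mM oleate complexed to BSA, then check that your fusion forms rings around them.

Before scaling up, look for a peroxide-dependent smear on a streptavidin western and an RNase-sensitive signal on an RNA dot blot. If the RNA signal is weak, probe may be limiting, so try 5 mM biotin-aniline in a small volume. The benefit in fly cells is uncertain, so check by qPCR that recovery rises without losing enrichment over a nuclear transcript. When preparing protein, solubilize thoroughly in detergent before clearing the lysate, or you may discard your best targets with the floating fat layer.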